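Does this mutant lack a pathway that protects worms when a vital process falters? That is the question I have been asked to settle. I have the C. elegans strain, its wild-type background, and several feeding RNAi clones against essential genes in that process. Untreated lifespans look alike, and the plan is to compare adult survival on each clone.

RNAi is serving as my stressor, so its intensity needs choosing just as a heat shock temperature would. If I simply maximize it, I may inflict damage that no pathway can offset, and both genotypes will die together even if the hypothesis is right.

Most of my effort should therefore go into a wild-type pilot for each clone. I will induce at 0.1, 0.25 and 1 mM IPTG, with corresponding plates and constant timing and density, and look for mean survival around 80–85% of the empty-vector value. The basis for that window is narrow, which argues for keeping a second dose. A concentration that is gentle with one clone may be overwhelming with another.

Then I can add the mutant, with equally induced vector controls, and confirm comparable silencing by qRT-PCR. Alongside a log-rank test, I will compare the fraction of life lost, 1 − (treated mean / control mean). Early, simultaneous deaths mean I should ease off and retest. No shortening in either strain means I should induce harder.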